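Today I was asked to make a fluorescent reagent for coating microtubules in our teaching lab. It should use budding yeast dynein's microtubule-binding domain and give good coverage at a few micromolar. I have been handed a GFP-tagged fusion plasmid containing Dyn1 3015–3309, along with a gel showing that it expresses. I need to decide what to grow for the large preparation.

This domain's affinity depends on how its stalk helices align, and four residues can switch that register. My 3015–3309 fragment behaves as the weak 89:82 form, so coverage would suffer.

I will instead join 3097–3220 directly to seryl-tRNA synthetase's coiled coil, without linkers. I expect a Kd near 1 µM, roughly ninefold tighter, though that ratio is uncertain enough that I will titrate both against microtubules. If I wanted the native stalk, I would use a 3019–3309 fusion (85:82), cross-link it through K3077C/A3250C, and omit reducing agents.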